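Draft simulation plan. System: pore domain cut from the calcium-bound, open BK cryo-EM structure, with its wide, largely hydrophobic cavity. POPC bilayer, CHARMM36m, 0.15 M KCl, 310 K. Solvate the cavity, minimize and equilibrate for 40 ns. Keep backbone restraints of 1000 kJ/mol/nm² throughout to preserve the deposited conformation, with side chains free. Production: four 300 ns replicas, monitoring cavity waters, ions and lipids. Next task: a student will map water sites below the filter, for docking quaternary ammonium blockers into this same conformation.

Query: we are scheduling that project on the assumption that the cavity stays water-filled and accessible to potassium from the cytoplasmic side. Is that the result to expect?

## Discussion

The first possibility to weigh is dewetting, because water in a hydrophobic cavity can be sensitive to small changes in width. In BK that concern applies mainly to a narrowed pore, and you are starting with the wide, calcium-bound conformation. Cutting away the gating ring and voltage sensors removes support for that state, so an unrestrained pore could contract and dry. Your backbone restraints are strong and stay on throughout, which should prevent this. Free side chains can reshape the lining, but are unlikely to close so wide a space.

POPC is also more than a support, since its tails can enter lateral openings between helices and displace water. The restraints would hold any such openings in place, making this the least certain part for me. Still, a tail visiting the wall is much easier to envisage than a lasting plug across the fully open cavity, and you are already tracking lipids in four replicas.

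The restraints also suppress backbone motion and may sharpen the water density. That would matter if you were claiming that the open state is stable or predicting conductance, but the student is docking into this very conformation. Likewise, the force field may give few or no filter crossings without applied voltage, which says little about entry from the cytoplasm. At 0.15 M KCl, 300 ns should allow repeated potassium visits and ample water exchange.

So yes, I expect the cavity to remain hydrated and accessible to potassium from below, with reasonably high confidence. Schedule the water mapping and run the simulations as drafted.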